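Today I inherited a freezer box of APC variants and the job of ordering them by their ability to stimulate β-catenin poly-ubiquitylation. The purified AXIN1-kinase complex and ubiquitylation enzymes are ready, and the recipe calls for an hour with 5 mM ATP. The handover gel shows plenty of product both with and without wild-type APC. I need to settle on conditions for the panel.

That busy no-APC lane leaves me little room to distinguish variants, because the AXIN1-bound kinases hardly need help. I should slow GSK3 until APC matters. CHIR-99021 sounds like a negative control, but it competes with ATP, so a low dose here should lower the baseline while sparing much of the APC-assisted reaction.

I will start at 5 µM for 30 minutes. That optimum is thinly supported, so I will titrate for the best wild-type to no-APC ratio with a measurable baseline. Every variant and both references then get that same dose before I compare poly-ubiquitylated fractions.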